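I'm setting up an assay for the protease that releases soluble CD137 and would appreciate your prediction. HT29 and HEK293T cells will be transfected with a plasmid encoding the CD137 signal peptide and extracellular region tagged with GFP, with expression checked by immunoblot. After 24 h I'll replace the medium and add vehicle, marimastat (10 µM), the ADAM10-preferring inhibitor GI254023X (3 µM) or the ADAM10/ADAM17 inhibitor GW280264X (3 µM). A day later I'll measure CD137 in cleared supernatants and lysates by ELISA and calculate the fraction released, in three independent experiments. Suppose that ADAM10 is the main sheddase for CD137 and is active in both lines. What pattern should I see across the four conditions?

The prediction depends on the route this protein takes to the medium. The signal peptide directs it into the endoplasmic reticulum and is then removed. Native CD137 stays in the membrane because a transmembrane segment follows its extracellular region. The construct described has only the extracellular region and GFP, so the whole protein enters the lumen, passes through the Golgi and leaves by ordinary secretion. There is no anchor for ADAM10 to cut.

Once outside, the fusion remains in the supernatant during clearing and is detected by the ELISA just as shed ectodomain would be. The lysate contains mainly protein still in transit or retained through misfolding. Secretion takes roughly an hour to a few hours, so a day's collection should put much, probably most, of the detectable protein in the medium. The expression immunoblot would look satisfactory throughout.

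ADAM10 might still clip the soluble fusion near the GFP junction, but both the cut and uncut ectodomain would already be free and would both be counted. For inhibitors to lower the released fraction substantially, a large share would have to be held on cells in a way that only a metalloprotease could undo, and nothing in this construct provides that.

The expected pattern is therefore a high, roughly equal released fraction with vehicle, marimastat, GI254023X and GW280264X in both lines, even though ADAM10 is the true sheddase. To test shedding, use full-length CD137 with its transmembrane segment and GFP on the cytoplasmic tail, and confirm surface expression. All three inhibitors should then reduce release to a similar degree, with GW280264X achieving little more than GI254023X. The present construct can serve as a control for drug effects on secretion.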